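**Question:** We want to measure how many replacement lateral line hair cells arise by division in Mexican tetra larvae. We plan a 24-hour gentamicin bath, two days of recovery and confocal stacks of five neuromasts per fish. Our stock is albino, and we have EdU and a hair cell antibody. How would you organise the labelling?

**Best answer:** Melanin obscuring the nuclei would be the usual concern, but albino fish spare you that. I would think harder about how long the injury takes. Repair can begin while damage continues, and an early burst may subside before anyone starts recording. Something comparable happens after deleting a gene essential to mouse sperm precursors: affected cells soon die, so late samples understate the deletion.

Your perishable evidence is DNA synthesis. In zebrafish, proliferation peaks around 12 to 21 hours after acute injury. If tetras are similar, that falls inside your bath, and labelling afterwards would make division seem unimportant.

Indeed, in zebrafish, EdU added after day-long gentamicin can show no increase at all, probably because the precursors are already past S phase. The evidence is thin and your species differs, so pilot three windows: exposure, recovery and both, with matched undamaged siblings. My default would be to put EdU in with the gentamicin, starting from the zebrafish doses of 500 µM and 200 µM respectively, then chase for 48 hours in plain medium.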